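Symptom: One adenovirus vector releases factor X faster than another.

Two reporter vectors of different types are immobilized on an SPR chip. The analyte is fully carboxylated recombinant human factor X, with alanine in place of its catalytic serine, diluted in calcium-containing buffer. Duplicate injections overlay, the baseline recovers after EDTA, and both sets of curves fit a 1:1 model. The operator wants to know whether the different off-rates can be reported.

Assessment: Such a difference can be misleading when factor X comes from plasma, because traces of active factor Xa disturb measurements on some adenovirus types and spare others. Those stocks call for GGACK inhibition followed by dialysis. This recombinant protein lacks its catalytic serine, however, so it cannot yield active Xa even if cleaved. An inhibitor would add nothing.

Action: Analyze the data as usual. Subtract reference and blank responses, fit each concentration series globally, and calculate KD = koff/kon. Report the different off-rates, stating which factor X variant you used.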